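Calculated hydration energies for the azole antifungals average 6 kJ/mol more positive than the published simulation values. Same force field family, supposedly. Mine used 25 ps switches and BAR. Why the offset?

My first suspect is the 25 ps switches, which are short for molecules this large. Insertion tends to dissipate more work than removal, because water lingers inside the growing solute, so with poor overlap BAR can come out too positive. Plot the forward and sign-reversed backward work distributions. If they barely meet, and the offset grows from fluconazole to itraconazole, lengthen the switches to 200 to 500 ps.

If overlap is good, the models probably differ. The same force field family can mean AM1-BCC or RESP charges, GAFF or GAFF2, or another water model, and charges alone can shift nitrogen heterocycles this much. Compare your topologies with theirs, including protonation states. Check the Lennard-Jones settings too, because omitting the long-range dispersion correction makes solutes this size several kJ/mol too positive.

Less likely is conformational trapping, which usually gives more scatter than offset. Starting from several conformers, with 10 to 20 ns at each end state, would expose it.

The quickest test is to rerun one small and one large azole from the same snapshots at 100 and 500 ps. If the values move towards the published ones, use the length at which they level off. If they stay put, run the authors' topology with your settings to separate parameters from protocol. Should that leave it unresolved, about 20 lambda windows of 5 ns on one compound will give you an independent reference.

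If longer switches help but cost too much, enveloping distribution sampling on top of soft-core can expel that water earlier. Use negative smoothing scaled inversely to the energy gap's range, and an energy offset moving linearly between the gap's end-state means, adding its final value back to the estimate. Gains may be modest, so compare dissipation with linear coupling first.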